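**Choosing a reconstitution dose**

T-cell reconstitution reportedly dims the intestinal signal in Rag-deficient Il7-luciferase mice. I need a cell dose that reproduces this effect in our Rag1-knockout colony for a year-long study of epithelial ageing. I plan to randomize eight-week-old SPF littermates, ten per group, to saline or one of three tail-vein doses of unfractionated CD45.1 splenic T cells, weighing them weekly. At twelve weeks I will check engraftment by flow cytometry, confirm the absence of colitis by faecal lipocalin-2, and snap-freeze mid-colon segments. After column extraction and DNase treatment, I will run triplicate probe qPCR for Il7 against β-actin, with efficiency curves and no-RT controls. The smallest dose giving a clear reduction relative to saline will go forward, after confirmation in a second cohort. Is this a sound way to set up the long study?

We are using a transcript ratio to reproduce an observation made with light, so let's trace what the transferred cells could do to each. Unfractionated T cells might cause colitis, but they include regulatory cells, and lipocalin-2 and weekly weights should reveal trouble. Rejection is unlikely if the CD45.1 donors share the colony's background, and we check engraftment anyway. DNase treatment, no-RT controls and efficiency curves cover genomic DNA and poor amplification.

The harder question is why the intestine dims. Luciferase output sums over all expressing cells, so it can fall because each cell transcribes less Il7 or because there are fewer such cells. Besides restoring lymphocytes, the transfer supplies consumers of IL-7, which can itself support epithelial growth. If the lymphocyte-deficient colon has an expanded epithelium, reconstitution could shrink it and dim the organ while leaving expression per cell unchanged, though labs have reported mixed results on this.

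Now consider what extraction and normalization do. We take one segment, load a standard amount of RNA and divide by β-actin, which removes information about how much tissue there was. Epithelium supplies much of both transcripts, so losing it lowers numerator and denominator together. An effective dose could then look much like saline. Meanwhile, incoming T cells contribute β-actin but almost no Il7, so a heavily engrafted colon could show a modest reduction through dilution alone. We might reject every dose or choose an unnecessarily high one, and a second cohort would reproduce the mistake.

I am fairly confident that the ratio alone risks misleading us, though less sure that epithelial shrinkage explains the dimming. I would keep the design with two changes. First, we should choose the dose on total Il7 per colon, homogenizing a full-length longitudinal half with an external RNA spike and scaling by its share of organ weight. Second, we should fix the other half to measure crypt depth and epithelial cell number, since a treatment that remodels the epithelium would also shift the baseline for the ageing study.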